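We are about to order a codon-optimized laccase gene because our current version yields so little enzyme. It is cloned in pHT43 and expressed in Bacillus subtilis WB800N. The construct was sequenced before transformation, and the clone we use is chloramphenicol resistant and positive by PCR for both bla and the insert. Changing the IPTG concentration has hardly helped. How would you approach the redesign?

Hold the order until you have seen free plasmid. WB800N harbors chromosomal pBR322-derived sequence, including bla, the ColE1 origin, some tetA and neo-disrupted cat. Your vector could have integrated there, lowering gene dosage while passing your tests.

Give your clone and plain WB800N 30 minutes in 1 mg/mL lysozyme at 37 °C, then miniprep. Compare both, uncut and digested, with the sequenced construct. Only your clone should show free plasmid and the complete pattern. If it fails, retransform, ideally into remnant-free KO7. Poor yield alone does not prove integration, so if it passes, explore signal peptides and codons.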